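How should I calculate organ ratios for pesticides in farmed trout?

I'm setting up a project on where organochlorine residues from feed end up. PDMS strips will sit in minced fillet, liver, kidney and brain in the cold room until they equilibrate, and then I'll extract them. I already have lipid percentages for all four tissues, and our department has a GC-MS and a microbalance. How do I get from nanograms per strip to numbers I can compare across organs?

Most people would first divide by strip mass, perhaps allowing for absorbed fat with one flat factor or one scaled to tissue lipid. An allowance is needed, since fat entering PDMS takes pesticide with it, but neither version is reliable. One organ can load a strip with at least twice as much as another, and the fattier organ need not give more. For marine mammals, a tentative guide is 0.3% by weight from brain against 0.6% from much leaner kidney. Don't assume those numbers hold for trout.

Let each strip supply its own factor:

1. Weigh it clean and dry to get m0.
2. After equilibration, wipe it, rinse briefly in water, dry it and weigh it to get m1.
3. Calculate f = (m1 − m0)/m0.
4. Use C = A/[m0(1 + Kf)], where A is the blank-subtracted amount and K is that pesticide's lipid/PDMS partition coefficient (23 will do roughly).

Compare C among organs of the same fish. The two gains above would inflate raw values by about 7% and 15%, so this matters most for close comparisons. Carry blank and duplicate strips through, because small gains are easily lost in weighing noise.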